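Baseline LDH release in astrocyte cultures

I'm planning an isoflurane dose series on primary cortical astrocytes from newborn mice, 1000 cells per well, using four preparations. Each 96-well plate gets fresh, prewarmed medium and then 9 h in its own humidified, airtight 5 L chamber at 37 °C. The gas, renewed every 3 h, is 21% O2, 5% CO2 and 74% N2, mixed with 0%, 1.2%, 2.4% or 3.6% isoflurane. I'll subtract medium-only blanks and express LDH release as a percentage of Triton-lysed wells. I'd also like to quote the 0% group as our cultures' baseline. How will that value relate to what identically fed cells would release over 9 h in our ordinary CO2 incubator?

I first wonder whether sealing the chamber starves the cells of oxygen. Five litres holds about 40 mmol, while a full plate at this density consumes roughly a micromole or less between renewals. Even 3.6% isoflurane only dilutes oxygen to 20.2%, so I can dismiss hypoxia.

What else does the gas do? Its 5% CO2 holds bicarbonate medium at the usual pH, and nitrogen is inert, but dry gas could evaporate medium. Saturating each fill takes only about 0.2 mL of water, which the humidification should mostly supply. Brief flushes shouldn't concentrate or cool the medium enough to rupture cells, and separate chambers keep isoflurane away from the control plastic.

Then I consider the liquids. Feeding can shear a few cells, any serum adds LDH, phenol red adds background, and Triton can leave bubbles. These apply equally in the incubator, and blanks remove the medium's contribution. With only 1000 cells, spontaneous release may sit close to the blank, which limits precision without separating the two conditions.

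I therefore expect the 0% group to release essentially the same percentage as identically fed incubator cells. It is reasonable to quote it as baseline release over 9 h after a medium change, stating the chamber conditions.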